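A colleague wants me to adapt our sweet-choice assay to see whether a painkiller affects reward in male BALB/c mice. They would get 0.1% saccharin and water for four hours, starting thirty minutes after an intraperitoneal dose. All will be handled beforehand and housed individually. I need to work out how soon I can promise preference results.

My timeline depends on whether the injection alone changes their drinking. Handled C57BL/6JRj males, injected immediately before two hours with 10% sucrose, take extra water when the procedure is new to them, even with saline. Their preference sinks although they drink about as much sucrose. I'm changing the strain, sweetener, delay and duration, so I can't assume either that this carries over or that I've escaped it.

I'll wait for stable intake, then split the mice for one session, half receiving vehicle and half nothing, with the planned thirty-minute delay. Similar water volumes would mean I can probably skip prolonged habituation. Higher water after vehicle would mean adopting the routine that works for the sucrose test: daily vehicle injections until water on injected days comes back to its earlier level. Normal drinking on a day off wouldn't count.

The painkiller will have its own same-day vehicle controls regardless, and I'll analyze saccharin and water individually. I'll schedule the split session first and hold two spare weeks before promising a date.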